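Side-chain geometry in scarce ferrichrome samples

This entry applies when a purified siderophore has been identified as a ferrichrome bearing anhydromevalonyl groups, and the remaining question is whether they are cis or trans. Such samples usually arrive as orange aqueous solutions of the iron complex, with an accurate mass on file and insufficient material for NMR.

1. Remove the iron, because it masks the isomers' different fragmentation. Use excess 8-hydroxyquinoline (60 °C, 30 minutes), five chloroform washes and C18 desalting.
2. Fragment the free [M+H]⁺, now 52.91 Da lighter, near 35% normalized collision energy, since this ion reveals geometry without degradation.
3. Read strong internal hydroxyornithine loss (130.074 Da, acyl groups retained) as trans, and dominant serial acyl losses (112.052 Da) as cis.
4. Verify the exact loss, because cis weakly sheds acyl plus water (130.063 Da).
5. Run standards for unclear patterns, as the supporting evidence is limited.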